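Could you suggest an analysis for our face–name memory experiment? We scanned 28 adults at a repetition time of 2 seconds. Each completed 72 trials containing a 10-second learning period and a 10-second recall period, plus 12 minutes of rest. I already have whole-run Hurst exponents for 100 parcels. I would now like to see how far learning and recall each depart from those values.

Short, phase-locked pieces of BOLD generally give a higher exponent once joined than the run they came from, landing near rest that has been cut similarly. The rise can be a few tenths, so both phases could exceed your whole-run values through processing alone. You need a different baseline.

1. In each parcel, take five volumes from every learning onset and join them chronologically, giving 360 points. Repeat for recall.
2. Divide rest into 72 five-volume pieces, shuffle the pieces and join them.
3. Run detrended fluctuation analysis. Demean and cumulatively sum each series, subtract a quadratic within windows of length s, and compute the root-mean-square residual F(s).
4. Estimate H from log F against log s, over small scales that are straight in all three conditions.
5. Contrast learning, recall and segmented rest parcel by parcel, since a brain-wide mean can conceal large local differences.

Evidence for the rise is limited, so measure it by also fitting your intact runs over those scales. Interpret phase differences as differences in short-scale structure.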